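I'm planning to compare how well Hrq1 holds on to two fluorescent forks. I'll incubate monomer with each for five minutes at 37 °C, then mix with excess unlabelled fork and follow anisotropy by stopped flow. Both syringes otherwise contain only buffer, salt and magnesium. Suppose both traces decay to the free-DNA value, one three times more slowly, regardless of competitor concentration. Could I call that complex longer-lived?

Best answer: Your protein spends time with DNA before the measurement, and whenever an enzyme has two substrates, it is fair to ask whether their order of arrival matters. It does for Hrq1 unwinding, where meeting ATP before DNA can lift the plateau from about 30% to about 70%.

Whatever explains that effect, it needs ATP to be in the experiment. Yours contains no nucleotide, so there is no choice of which substrate comes first and no unwinding plateau to understate. You are simply watching a complex come apart, and independence from competitor concentration supports reading the decay as dissociation.

So yes, form the complexes as planned, fit the decays, and report that one lasts three times longer in the absence of nucleotide.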